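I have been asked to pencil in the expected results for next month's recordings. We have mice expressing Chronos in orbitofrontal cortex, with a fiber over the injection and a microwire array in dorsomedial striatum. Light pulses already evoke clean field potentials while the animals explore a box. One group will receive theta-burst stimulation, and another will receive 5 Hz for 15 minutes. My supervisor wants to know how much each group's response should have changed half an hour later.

What stands out is that we are driving orbitofrontal cortex in awake mice. Slice recipes succeed in some awake preparations, but here I expect both groups to stay near control levels. Five minutes at 60 Hz should strongly depress responses, so I will add that as a positive control. The evidence is thin and labs disagree, so I will pilot all three against mice given only test pulses, recording 30 minutes before and after. Each effect is the stimulated group's percentage change from baseline minus the controls' change.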